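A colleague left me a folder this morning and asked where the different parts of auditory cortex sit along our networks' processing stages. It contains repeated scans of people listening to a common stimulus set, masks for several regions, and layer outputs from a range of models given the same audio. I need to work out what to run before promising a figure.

These data arise when one sound drives both a set of voxels and a set of units, whose features overlap only partly. Any matching score must handle the units' surplus features. Regression can weight them away, while representational similarity analysis (RSA) leaves them in. That difference is the same for every listener, so a narrow bootstrap interval could conceal it entirely. With no established right choice, I should run both.

1. I predict each voxel from each layer's time-averaged output using cross-validated ridge. I divide held-out r² by the product of measured and predicted response reliabilities, then take the median winning layer per region and person.
2. I build dissimilarity matrices, using 1 − Pearson r between stimulus patterns, for layers and individual multivoxel regions. The highest Spearman correlation selects the layer, and held-out stimuli score it. Each person's correlation with everyone else's mean matrix estimates the ceiling.
3. I drop models that fail to outpredict a spectrotemporal baseline. Remaining winners become (index − 1)/(number of layers − 1), averaged across people.
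4. Most importantly, I set three correlations beside each other, all across network-region pairs: regression depths between participant halves, RSA depths between halves, and regression against RSA. If the first two are low, I have noise. If they are high and the third is much lower, the answer depends on the metric, and recruiting probably won't help.
5. I compare regions using paired signed-rank tests across networks, once per metric. Any ordering should vanish with weights permuted within layers.
6. I draw two neighboring plots of primary versus non-primary depth, with a dot for each network.

I can promise my colleague whatever holds in both plots, possibly just which region lies deeper. Disputed layers will carry their metric's name, and I won't treat agreement as proof that brain and model compute alike.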